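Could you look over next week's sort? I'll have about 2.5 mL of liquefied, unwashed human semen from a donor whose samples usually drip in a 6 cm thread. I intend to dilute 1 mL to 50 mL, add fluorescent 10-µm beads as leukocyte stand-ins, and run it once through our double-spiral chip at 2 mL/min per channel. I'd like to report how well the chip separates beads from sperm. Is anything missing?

Your outlet counts arise from where particles settle across the curved channel. Ordinarily, sperm travel toward the outer wall and 10-µm beads toward the inner one. In unwashed semen as viscous as yours, the beads shift outward even after 50-fold dilution, while the sperm hold their position. Your single run would therefore collect most of the sperm together with most of the beads. What is missing is recirculation, and I would schedule four passes from the outset.

Begin by confirming the thread length on the day. Anything over 4 cm counts as highly viscous.

Use some spare semen to see the effect on your own rig. Run beads once in diluted semen and once in plain medium, with the flow unchanged. A much higher proportion at the sperm outlet in the semen run is the sign.

Next, make up your 50 mL and take starting counts of sperm and beads. You will finish with around 3 mL, so check that your dead volume is smaller than that, and prepare more at the same dilution if it isn't.

Now run at 2 mL/min per channel. Discard the inner output, feed the outer output back in, and repeat until it has been through four times. Expect the first pass, and perhaps the second, to look like a failure. Carry on, because separation recovers after that.

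After each pass, record the outer volume and count a small aliquot. Sperm recovery is outer concentration times outer volume, divided by the starting number of sperm. Bead carryover is the same calculation for beads, and removal is one minus carryover.

By the end, you should have most of the sperm and very few beads, with removal slightly short of what four passes give for runny semen. Real leukocytes aren't established to behave this way in unwashed samples, so describe the outcome as bead removal, and make the fourth-pass figures your headline result.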